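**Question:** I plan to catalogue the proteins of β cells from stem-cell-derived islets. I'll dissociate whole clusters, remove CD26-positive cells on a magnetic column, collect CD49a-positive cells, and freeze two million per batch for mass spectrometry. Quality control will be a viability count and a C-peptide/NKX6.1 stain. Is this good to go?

**Best answer:** You are naming a pooled sample after the rule used to collect it. Such rules can admit cell types nobody tested them against, and lysis erases any record of who contributed what. When rare glowing cells are sorted from zebrafish larvae, for example, pancreatic cells can come along, possibly through their own fluorescence, and their transcripts can outrank the real markers.

Your column is the gate, and any passenger's proteins would be catalogued as β-cell proteins. Your stain would show those cells only as anonymous negatives.

The particular passenger to look for is the δ cell, which can end up in the CD49a fraction instead of the flow-through. Experience varies between labs, so test each batch. Swap NKX6.1 for somatostatin, plate thinly with DAPI, and classify several hundred cells as C-peptide-only, somatostatin-only, both or neither. Somatostatin-only cells divided by all nuclei gives your carryover. If it is substantial, call the sample "β-enriched with δ cells", and co-stain important hits with both hormones before assigning them.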